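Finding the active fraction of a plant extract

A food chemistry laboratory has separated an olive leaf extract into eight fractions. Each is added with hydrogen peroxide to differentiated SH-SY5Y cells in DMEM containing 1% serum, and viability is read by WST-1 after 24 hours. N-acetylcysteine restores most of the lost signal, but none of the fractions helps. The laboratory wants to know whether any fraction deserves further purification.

These plates cannot settle the question, because DMEM with 1% serum can conceal protection. Carnosic acid, for example, can appear inactive there yet protect strongly in Neurobasal-based medium. N-acetylcysteine works in either, so it gives no warning.

One day before exposure, transfer the cells to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Keep parallel cultures in DMEM. Titrate peroxide in each medium, expecting roughly twice the viability loss in Neurobasal, and include doses that injure both equally. Establish each fraction's toxicity in both media.

Apply closely spaced dilutions together with peroxide for 24 hours, using 1 mM N-acetylcysteine and 5 µM carnosic acid as references. Read WST-1 and LDH, with cell-free wells to detect interference. Within each medium, percent protection is 100 × (fraction with peroxide − peroxide alone) / (vehicle − peroxide alone). Give confidence intervals and test the fraction-by-medium interaction.

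Evidence for this effect rests on one compound, so only the retest can show whether olive constituents share it. Meanwhile, record no protection detected in DMEM at this injury level.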